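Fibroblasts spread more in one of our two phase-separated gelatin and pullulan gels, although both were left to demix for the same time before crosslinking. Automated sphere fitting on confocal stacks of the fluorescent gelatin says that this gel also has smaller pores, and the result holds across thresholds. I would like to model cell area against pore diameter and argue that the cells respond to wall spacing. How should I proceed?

Coarsened pores can hold droplets of fluorescent matrix, which sphere fitting mistakes for walls at any sensible threshold. One near the centre can roughly halve the fitted diameter, so your gels might differ only in droplet content.

Look for droplets in both. Where present, merge those completely detached in 3D into the pore phase on duplicate masks and remeasure. As this fix lacks thorough testing, check it by hand across entire pores. Model cell area using the corrected diameters. If the size gap closes, these data cannot support your wall-spacing explanation.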